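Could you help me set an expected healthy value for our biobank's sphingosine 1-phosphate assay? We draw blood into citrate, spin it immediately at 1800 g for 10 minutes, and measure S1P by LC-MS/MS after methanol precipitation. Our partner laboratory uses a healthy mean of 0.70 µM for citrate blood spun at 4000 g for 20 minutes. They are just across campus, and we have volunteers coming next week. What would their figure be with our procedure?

Get platelet counts on fresh plasma from both laboratories before converting anything. Clearance at a given setting differs between labs for reasons nobody has established, and it determines which way your value is likely to move.

If your plasma retains many platelets, their stored S1P could put you above your partner's mean. Transfer the plasma, spin it at 15,000 g for 10 minutes before freezing, and recount.

If both preparations are depleted, expect to land a little below their mean. Harder spinning does not always lower S1P: twenty minutes at 4000 g can lift it slightly, possibly because packed erythrocytes release some. Use 0.9 × 0.70 = 0.63 µM as a placeholder. That multiplier is a guess, and the rise has not appeared consistently across laboratories.

Test it next week by sending half of each volunteer's draw through each procedure and assaying the pairs together. Compute exp(mean(ln(yours/theirs))) and its confidence interval, then multiply 0.70 µM by the result. Finally, make sure that you both handle the nominal 10% citrate dilution identically.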